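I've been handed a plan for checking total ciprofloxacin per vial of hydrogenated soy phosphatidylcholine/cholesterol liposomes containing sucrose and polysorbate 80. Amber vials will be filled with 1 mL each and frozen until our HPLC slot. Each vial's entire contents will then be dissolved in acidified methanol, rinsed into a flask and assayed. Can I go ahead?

Light damage would be the usual concern, but the amber glass covers it. Freezing a formulated suspension does catch my eye, since it can redistribute material even with a protectant present. Polysorbate 80 agglomerates these liposomes despite sucrose, for unknown reasons. Polysorbate 20 and Brij 30 avoid that, though they mainly add a burst and the remainder releases about half as fast as before freezing.

Those changes matter for release curves or subsamples. I'm dissolving everything in the vial, so clumped, crystalline and free drug all end up in the same solution. The plan can run as written: dissolve completely, rinse into the flask, make up to volume and read against the usual standards.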